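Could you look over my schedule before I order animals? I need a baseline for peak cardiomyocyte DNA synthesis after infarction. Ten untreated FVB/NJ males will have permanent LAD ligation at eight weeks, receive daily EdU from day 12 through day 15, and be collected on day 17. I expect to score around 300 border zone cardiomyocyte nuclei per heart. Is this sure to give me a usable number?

Your timing is right for these animals. It covers the peak, whereas dosing in week one would give roughly a tenth of the signal at best. Your counts are too small, though. Peak labeling is only about 0.5% in the border zone and 2% within the infarct, so 300 border zone nuclei would usually contain one or two positives, and sometimes none.

I would run it this way:

1. Keep your dates, using 200 µg EdU intraperitoneally per daily dose.
2. Separate cardiomyocyte from interstitial nuclei with an intronic RNAscope probe for Tnnt2.
3. Score several thousand border zone cardiomyocyte nuclei per heart. A count of 4,000 should contain around 20 positives. Tally the infarct zone on its own.
4. Check interstitial cells in any blank heart. If they also lack EdU, troubleshoot delivery and staining.
5. Call the result peak DNA synthesis, since it covers only part of the response and does not prove division.

A change of strain, sex, age, surgery or treatment would call for comparing early and late windows. For this cohort, order the mice and increase the counts.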